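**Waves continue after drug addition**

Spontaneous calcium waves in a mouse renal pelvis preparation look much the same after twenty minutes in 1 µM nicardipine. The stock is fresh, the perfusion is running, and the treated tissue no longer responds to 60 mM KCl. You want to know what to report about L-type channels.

The usual verdict is L-type independence, but relatively resistant Cav1.3 channels may still be working. The KCl control cannot exclude this, since depolarisation enhances dihydropyridine block. Simply switching drugs also misleads, because 1 µM isradipine can extinguish visible waves but may inhibit T-type channels too.

Run both drugs, the selective T-type blocker TTA-A2, and vehicle on separate tissues, in tenfold increments from 1 nM to 10 µM. Infer L-type dependence if both dihydropyridines work at submicromolar levels. If isradipine alone works, report isradipine sensitivity with its mechanism unresolved, and use TTA-A2 to assess T-type involvement.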